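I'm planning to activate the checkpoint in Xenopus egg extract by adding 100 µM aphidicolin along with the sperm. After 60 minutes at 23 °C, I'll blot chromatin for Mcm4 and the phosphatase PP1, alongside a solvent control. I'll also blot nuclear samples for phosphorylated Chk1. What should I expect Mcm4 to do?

You might fear being unable to tell whether the checkpoint fired, but Chk1 covers that. Dosing during assembly raises another possibility, that a drug has two actions and we attribute both to one. An inhibitor of amyloid cluster formation on fibrils, for instance, also neutralises clusters made elsewhere, disguising their origin.

In extract, early etoposide can stunt nuclei and reduce bound Cdc7 independently of the checkpoint, which is why it should go in about 30 minutes after sperm. Experience varies among labs, so its users should check their own nuclei. But that trouble starts with topoisomerase II being trapped on decondensing chromatin, and aphidicolin is a polymerase inhibitor that doesn't trap it.

Go ahead and add it with the sperm. Expect more PP1 on chromatin but no visible fall in Mcm4 hyperphosphorylation, because Cdc7 normally adds phosphate faster than PP1 removes it. Check that against your solvent lane at 60 minutes, as planned.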